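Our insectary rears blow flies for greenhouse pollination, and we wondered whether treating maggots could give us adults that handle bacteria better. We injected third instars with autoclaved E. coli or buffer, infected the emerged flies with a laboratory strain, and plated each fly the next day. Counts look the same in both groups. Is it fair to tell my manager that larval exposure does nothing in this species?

You can only say that this dead preparation made no detectable difference. In mosquitoes, heat-killed E. coli can leave adults unprotected even though living cells, or beads that cannot be digested, bring loads below half of normal. Something apparently has to stay in the animal across pupation. That explanation is tentative and may not hold for blow flies, so test it directly.

Repeat the work with live, tetracycline-sensitive laboratory E. coli as the principal treatment, at a plate-verified dose that maggots survive. Alongside it, run 1 µm carboxylate-modified microspheres, killed cells, sterile medium and uninjected maggots. Challenge the flies with a tetracycline-resistant strain and count on tetracycline agar after 24 hours. Use three separate rearings, with at least ten flies of each sex per group.

Plate unchallenged flies with and without the antibiotic too, to check for resistant resident bacteria and leftover E. coli. If only live cells and beads help, lasting stimulation is the likely cause. If neither helps, confirm that the injections stayed in before reporting a negative. Measure survival separately before promising hardier pollinators.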